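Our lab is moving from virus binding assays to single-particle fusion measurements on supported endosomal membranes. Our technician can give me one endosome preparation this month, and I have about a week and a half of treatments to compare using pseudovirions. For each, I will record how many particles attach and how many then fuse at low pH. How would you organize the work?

Tell your technician today that this preparation belongs in the refrigerator at 4 °C. Coming from binding assays, you probably put membranes at −80 °C by routine. Here that can cost you the whole batch, since thawed endosomes may spread into defective membranes where attachment looks normal but fusion is gone.

1. Finish within fourteen days of the isolation, drawing on the cold stock whenever you need membranes.
2. Start by recording how smooth a fresh membrane looks and what share of the attached particles fuse.
3. Recheck both with vehicle on each working day. If particles attach but stop fusing, look at the membrane and find out whether the stock was accidentally frozen.
4. Score inhibition as one minus the ratio of the treated share to that day's vehicle share.
5. Allow for fusion to fade by roughly 25%, which means imaging about a third more particles. Request a new batch if it fades far more.

That allowance has little data behind it and comes from Lassa pseudovirions, so trust your daily controls over it.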